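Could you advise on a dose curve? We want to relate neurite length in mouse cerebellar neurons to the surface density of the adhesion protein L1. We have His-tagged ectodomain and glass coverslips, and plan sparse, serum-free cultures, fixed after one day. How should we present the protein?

Your zero dose contains cells that can make something like what you're adding. When a system supplies its own input, extra looks unimportant. A shortened DNA-unwinding enzyme can seem to need no ATP, probably because it carries nucleotide through purification.

Chick sensory neurons can grow well enough on glass to hide an adhesion coating, apparently using proteins they shed. Yours might too, making L1 look idle. Labs differ on this, so check bare glass.

For the curve, use glass bearing gold dots 30 to 140 nm apart, and block the gaps with polyethylene glycol (PEG). Attach L1 to the dots through nickel-NTA linkers, with its tag at the membrane-proximal end, so that spacing sets the dose. Confirm that PEG alone stays cell-free all day.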